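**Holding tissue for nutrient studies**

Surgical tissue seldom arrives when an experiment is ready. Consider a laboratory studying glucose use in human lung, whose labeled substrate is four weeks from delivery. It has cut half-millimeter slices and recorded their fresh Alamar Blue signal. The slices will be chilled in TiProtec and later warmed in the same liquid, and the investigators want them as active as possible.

Such slices should be stored without the solution's iron chelators. Although metabolically neutral over a fortnight, these additives can roughly halve activity by week three and cut it fivefold by week four, relative to chelator-free storage. Live/dead stains report membrane integrity and overlook the deficit. Because the supporting evidence is narrow, confirm the choice by holding one donor's tissue in each formulation for the full four weeks. Rewarm for three hours, repeat the Alamar Blue assay, and divide by the fresh signal, subtracting blanks from both. Adopt whichever formulation retains more.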